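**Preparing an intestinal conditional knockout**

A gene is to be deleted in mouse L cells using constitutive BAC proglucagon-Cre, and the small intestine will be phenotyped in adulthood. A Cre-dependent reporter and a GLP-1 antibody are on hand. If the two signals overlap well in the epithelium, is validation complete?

Reporter signal arises wherever Cre has acted, and descendants inherit it. With this driver, labelled cells in mouse small intestine include GLP-1-negative villus mesenchyme, which epithelial counts, newborn samples and direct promoter reporters all miss.

Score the lamina propria at your phenotyping age, comparing reporter littermates with and without Cre. Separate reporter co-stains with GLP-1, vimentin and α-smooth muscle actin are a usable method, read alongside position and shape. Cre-dependent label in hormone-negative mesenchymal cells demonstrates stromal recombination. Regard some stroma as targeted, and never rest an L-cell attribution solely on this driver.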